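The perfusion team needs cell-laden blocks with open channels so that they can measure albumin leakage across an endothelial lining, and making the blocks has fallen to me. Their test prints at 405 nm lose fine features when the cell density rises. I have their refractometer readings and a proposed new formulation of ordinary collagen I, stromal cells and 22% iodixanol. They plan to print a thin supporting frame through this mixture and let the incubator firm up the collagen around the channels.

I should switch to a collagen resin that crosslinks covalently, because the iodixanol has to be present while we print. Around 3% is enough to stop native collagen from assembling at 37°C, and it recovers only once the additive is removed. Their channel walls would stay liquid, leaving nothing to perfuse.

My starting recipe, all w/v, is 0.3% norbornene-modified collagen, 2.5% thiolated gelatin, 22% iodixanol and 0.05% LAP. I will try 405 nm doses around 500 mJ/cm². Here the inhibition helps by keeping the resin workable. The incubator cannot rescue an underexposed print, since moderately or highly modified collagen does not heat-set anyway.

These blocks may be soft, with storage moduli of a few hundred pascals, and could lose about half their compressive stiffness over a day in buffer. I will measure our own formulation after equilibration and check that the channels stay open under flow. I must also tell the team that the walls may not be fibrillar before they interpret any leakage values.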